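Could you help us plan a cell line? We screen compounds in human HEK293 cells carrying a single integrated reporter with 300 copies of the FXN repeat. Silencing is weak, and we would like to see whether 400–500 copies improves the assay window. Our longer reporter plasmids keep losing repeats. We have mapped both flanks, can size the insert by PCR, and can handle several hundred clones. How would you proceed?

Cut once beside the integrated repeat with wild-type Cas9 ribonucleoprotein, starting with a pilot. A nickase is tempting because it protects your reporter, but although nicks expand C9orf72, they may do nothing at FXN. In mouse ES cells, a full break leaves most FXN tracts unchanged and adds a hundred or more copies in a few percent of clones. That estimate is shaky and other labs' experience is mixed, so compare nuclease, nickase and untreated subclones in your cells.

Choose a unique cut site about 15 bp from the tract, testing each side separately if possible. Start with 120 pmol of protein precomplexed with 230 pmol of guide per two million cells, and electroporate without donor or drug selection.

Size the clones by PCR next to the parent, and do not count failed amplification as growth. With the pilot frequency p, ln(0.05)/ln(1−p) clones gives a 95% chance of one hit, so allow about 300 at 1%.

Verify hits with long reads and inspect both flanks. Cut-site indels could alter reporter output, so assay cut but unexpanded siblings too.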